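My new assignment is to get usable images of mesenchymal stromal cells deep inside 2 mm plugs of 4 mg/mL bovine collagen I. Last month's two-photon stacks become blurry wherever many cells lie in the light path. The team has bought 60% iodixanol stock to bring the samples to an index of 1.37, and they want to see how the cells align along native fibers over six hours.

The natural first move is to replace some of the water in the collagen recipe with iodixanol stock and warm it. I expect that would stay runny. By the estimate 1.335 + 0.0016 × percent iodixanol, I need 22% w/v, roughly seven times a level that can already stop fibrils from forming. The triple helix survives, and removing the additive restores gelling, but that also removes my optical match.

Photocrosslinking a modified collagen would let me premix, although I could not count on getting fibers. I will therefore make ordinary plugs with no iodixanol anywhere, give them up to an hour at 37°C and confirm that they hold. Afterward I will soak them in isotonic 22% medium with three changes and keep them in it on the microscope. At 2 mm, I should budget roughly four hours for diffusion.

Whether soaking disturbs finished fibers is still an open question. I will tilt-test cell-free plugs that are untreated, soaked or premixed, make sure the soaked ones last another six hours, and then verify that cells survive and spread.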